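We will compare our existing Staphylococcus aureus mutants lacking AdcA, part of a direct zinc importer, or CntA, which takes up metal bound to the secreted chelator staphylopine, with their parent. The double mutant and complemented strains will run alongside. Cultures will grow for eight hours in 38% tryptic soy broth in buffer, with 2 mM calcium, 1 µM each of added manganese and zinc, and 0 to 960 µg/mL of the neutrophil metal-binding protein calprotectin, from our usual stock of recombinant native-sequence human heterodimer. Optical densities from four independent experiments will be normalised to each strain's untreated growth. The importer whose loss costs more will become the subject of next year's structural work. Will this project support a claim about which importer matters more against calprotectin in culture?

Calprotectin is about 24 kDa per heterodimer, so 960 µg/mL is 40 µM, with two transition-metal sites each. Tryptic soy broth contains very roughly 10 to 20 µM zinc, which after dilution and supplementation gives 5 to 9 µM. The top dose therefore offers about ten times more sites than there is zinc, and the titration should pass from sufficiency to severe restriction, where importer differences can appear.

Tight binding also needs calcium. At 2 mM there are fifty calcium ions per heterodimer even at the highest dose, against four calcium sites, so that requirement is comfortably met. Native-sequence protein also retains the histidine-rich tail used in metal binding and has no affinity tag to contribute extra sites.

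I wonder next whether manganese starvation could obscure the comparison. Only one of the two sites binds manganese tightly, but 40 µM of it far exceeds the micromolar supply, so some inhibition will come from manganese withholding. However, every strain retains its dedicated manganese importers, and the parent experiences the same restriction. The intermediate doses should separate the mutants even if the highest suppresses everything. Staphylopine can carry other metals, but a claim about which importer matters more does not require the whole difference to be due to zinc.

Redundancy or a general growth defect could also blur the ranking. The double mutant reveals whether each system covers for the other, complementation ties each defect to its gene, and normalisation accounts for baseline differences. Eight hours allows enough doublings for modest costs to accumulate: a 20% slowdown over six doublings leaves a little under half the density. With scatter of perhaps ten percentage points, four experiments give a standard error near seven points for a difference between strains, well below an effect of that size.

Yes, I am fairly confident that this design will support a claim about which importer matters more against calprotectin under these culture conditions, and the project should go ahead as planned.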